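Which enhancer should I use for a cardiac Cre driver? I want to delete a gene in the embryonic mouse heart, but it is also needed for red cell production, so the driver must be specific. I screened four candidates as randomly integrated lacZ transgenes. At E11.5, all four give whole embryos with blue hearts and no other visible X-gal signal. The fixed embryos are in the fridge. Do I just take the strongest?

Section all four first. At this age the liver is filling with red cell precursors, exactly the cells you must spare, and an embryo can look convincingly heart-only while its liver is stained. The blood colour and the overlying heart probably explain this, though that has not been tested. How often it happens is also unknown, so check your own candidates.

The step most likely to spoil the check is ordinary wax processing, since xylene can leach out the blue and hand you another false negative. Instead, go from 70% ethanol to 80%, 95% and 100% (three times), then through 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol, at 20 minutes a bath.

Collect 5 µm sections that include heart and liver. Leave some without counterstain and use H&E on their neighbours. A heart that is still blue shows that stain survived. Look particularly at the round, dark erythroblasts in the sinusoids, with a nontransgenic embryo for comparison. Confirm any signal on a second section, and look for agreement among three independent embryos. Then choose among the candidates whose sectioned livers are blank.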